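A blank leaf blot could persuade you to discard a good transgenic wheat line. Leaves can carry abundant transcript for a tagged regulatory protein yet show none of the protein, probably because they destroy it quickly. Shoot tips from the same line give a band.

Activated T cells can be misjudged too. During a warm wash to clear spare dye, freshly labelled mitochondrial protein keeps going to lysosomes, where its signal is lost. The fastest clearers appear to make the least. In the T cells, and probably in the wheat, disposal distorts an estimate of manufacture.

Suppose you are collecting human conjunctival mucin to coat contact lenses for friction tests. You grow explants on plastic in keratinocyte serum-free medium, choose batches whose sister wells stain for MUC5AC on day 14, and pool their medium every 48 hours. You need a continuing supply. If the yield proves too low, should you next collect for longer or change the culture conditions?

The batches were chosen for what they hold, on the assumption that this shows what they make. Quick removal makes an active source look idle, as in the T cells, while slow removal makes an idle one look active. Your stained cells may be slowly spending old granules, in which case longer collection would waste weeks. Since the error is reversed, blocking degradation is no answer.

These outgrowths can stain and secrete even with MUC5AC mRNA undetectable and full-size protein almost absent. Test production before extending collection.

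1. Freeze RNA and protein from each donor's dispase-isolated epithelium on day 0.
2. Harvest sister outgrowths on days 7 and 14, leaving out the explants.
3. Run MUC5AC RT-qPCR with several stable reference genes, and blot for the smear at roughly 500 kDa and above.
4. Assay stored and secreted mucin per unit of cell protein, using equal collection intervals.
5. Compare all three dates. If transcript vanishes or the other measures keep falling, trial new conditions and repeat these tests.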